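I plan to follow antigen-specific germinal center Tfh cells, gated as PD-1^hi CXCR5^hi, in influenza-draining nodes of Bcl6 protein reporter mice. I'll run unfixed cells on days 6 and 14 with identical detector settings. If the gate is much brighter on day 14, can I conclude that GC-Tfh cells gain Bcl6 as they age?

That assumes a label picks out one population throughout. Exclusivity holds only where it has been examined, and elsewhere the label may have other owners. Biochemists who treat c-Jun as strictly nuclear can reject clean mitochondria, because some cells keep it there as well. Your early gate may likewise include cells that aren't GC-Tfh, so a change of population would look like aging.

Cells can enter this gate before any germinal center exists, with Bcl6 resembling that of intermediate PD-1+ CXCR5+ cells. Other groups' results are mixed, so verify it in yours. From mean Bcl6 intensities, calculate (high − naive)/(intermediate − naive), expecting about 1 early and well above 1 once centers mature. Confirm centers by B cell counts and GL7/IgD imaging, and reserve "GC-Tfh" for samples with both centers and clearly raised Bcl6.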